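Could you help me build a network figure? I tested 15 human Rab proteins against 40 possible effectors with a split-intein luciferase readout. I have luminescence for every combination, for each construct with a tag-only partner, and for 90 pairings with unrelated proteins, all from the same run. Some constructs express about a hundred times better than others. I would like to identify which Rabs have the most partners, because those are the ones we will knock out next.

The usual edge weight, signal S divided by the product of tag-only signals B × P, can turn poorly expressed Rabs into false hubs, because background may rise much less than proportionally with that product. Settle the edges first. Using only your 90 unrelated pairings, fit log S = α + β·log(B × P), checking that they span your candidates' products. Score every pair as log S − α − β·log(B × P). Draw edges above the negatives' 95th percentile, then count partners, remembering that roughly one non-interacting pair in twenty will pass.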